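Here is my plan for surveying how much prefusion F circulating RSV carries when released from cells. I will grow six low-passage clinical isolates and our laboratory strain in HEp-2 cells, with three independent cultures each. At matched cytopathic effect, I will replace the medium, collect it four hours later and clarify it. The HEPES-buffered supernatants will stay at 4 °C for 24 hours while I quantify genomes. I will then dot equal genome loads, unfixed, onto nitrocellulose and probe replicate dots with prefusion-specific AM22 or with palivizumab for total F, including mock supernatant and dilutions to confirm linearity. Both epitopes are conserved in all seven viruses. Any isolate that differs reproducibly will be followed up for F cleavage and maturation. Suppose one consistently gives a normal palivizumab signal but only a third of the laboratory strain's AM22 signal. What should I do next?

A consistent threefold gap across independent cultures is unlikely to be blotting noise, provided your dilutions are linear and the mock is clean. Conserved epitopes make poor antibody recognition unlikely too. Genome counts are an imperfect measure of particles, but the normal palivizumab signal shows that you loaded comparable amounts of F. Matching cytopathic effect and replacing the medium also limit differences in debris and old virus. So I would believe that less of this isolate's F is prefusion on the membrane.

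But was that true when it left the cells? Your virus is at most four hours old at collection, and then it waits another twenty-four. Prefusion F is metastable and refolds irreversibly, and substitutions far from either epitope can change how readily it does so. HEPES steadies the pH and cold generally slows refolding, but neither guarantees that seven viruses keep their F equally well. Palivizumab binds both conformations, so it would not register the change.

Suppose both viruses start with the same prefusion fraction, and the laboratory strain keeps ninety percent of it in the refrigerator while the isolate keeps thirty. You would see exactly your result, in every replicate, because every replicate gets the same wait. You would then be studying cleavage and maturation to explain a difference that arose in storage. I cannot tell from these data whether that happened, since a real difference at release would look identical. However, the two explanations predict different results for fresh supernatant, and the ratio of AM22 to palivizumab needs no genome count.

Before starting the cleavage work, regrow that isolate and the laboratory strain in triplicate. Dot a dilution series immediately after clarification and probe it straight away, then repeat from the same supernatants after 24 hours at 4 °C. If the gap appears or widens with storage, you have found a stability difference, and the survey should be rerun on fresh material. If the full gap is already there at collection, your cleavage and maturation follow-up is justified.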